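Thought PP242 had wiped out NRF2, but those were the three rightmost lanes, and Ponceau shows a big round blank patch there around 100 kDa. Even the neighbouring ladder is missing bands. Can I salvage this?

That patch is almost certainly a transfer bubble, so those lanes say nothing about PP242. The protein never reached the membrane there, and reprobing won't recover it.

- Rerun leftover lysate with vehicle and PP242 side by side. Wet the membrane fully, assemble the sandwich submerged, roll each layer and check Ponceau before blocking.
- If you have no lysate, repeat the treatment, since retransferring the old gel won't be quantitative.
- Keep this membrane for regions outside the patch. Phospho-S6 or phospho-4E-BP1 runs well below it and would show whether PP242 inhibited mTORC1.

If the patch recurs in the same place, replace the sponges and check the cassette. PP242 could still lower NRF2, so keep an open mind until the rerun. If it does, check with 250 nM Torin1 before crediting mTOR, since PP242 may block NRF2 induction off-target, though this may not hold in your cells.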